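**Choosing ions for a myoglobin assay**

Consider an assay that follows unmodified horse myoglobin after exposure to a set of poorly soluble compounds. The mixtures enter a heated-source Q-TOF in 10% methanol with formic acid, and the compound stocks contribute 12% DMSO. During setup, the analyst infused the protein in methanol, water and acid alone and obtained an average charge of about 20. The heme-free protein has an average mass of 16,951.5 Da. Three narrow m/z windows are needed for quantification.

The charge on an electrosprayed protein depends on the DMSO concentration, and moderate amounts can lower it. Because DMSO accumulates in evaporating droplets, one might expect supercharging. Yet at roughly 5–15% in a heated source, even acid-unfolded proteins can lose charge, by about two or three units near 15%. Compaction is the proposed, unconfirmed explanation. Windows around 20+ could therefore miss the strongest ions, and signal that has moved to lower charges could be mistaken for suppression.

1. Estimate the new centre. For 10–15% DMSO, multiply the DMSO-free average by 0.85–0.9, which gives 17 to 18 here. Centre there if you cannot measure first.
2. Infuse untreated myoglobin in the exact sample solvent, including 12% DMSO, with the final source settings. Record the entire envelope. This step matters most.
3. If DMSO will vary among samples, merge a constant protein flow with DMSO and diluent streams, changing their ratio at constant total flow. About forty one-second steps can suffice. Correct for dilution and transit delay, and flush between runs because DMSO lingers in tubing.
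4. Calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z. Choose the three neighbouring states with the largest sum, since the mean need not coincide with the tallest peak.
5. Convert with m/z = M/z + 1.007, using the heme-free mass because acid releases the heme. If 16+ to 18+ are best, the centres are 1060.5, 998.2 and 942.8.
6. Confirm that the selection includes the tallest peak and that moving it one charge either way does not raise the sum. Repeat the DMSO-free infusion to detect carryover.

The multiplier rests on limited evidence from small heme proteins, and laboratories do not all agree, so let your own control decide. Measure afresh for native buffers, unheated nanospray, much larger proteins or DMSO above 15%.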